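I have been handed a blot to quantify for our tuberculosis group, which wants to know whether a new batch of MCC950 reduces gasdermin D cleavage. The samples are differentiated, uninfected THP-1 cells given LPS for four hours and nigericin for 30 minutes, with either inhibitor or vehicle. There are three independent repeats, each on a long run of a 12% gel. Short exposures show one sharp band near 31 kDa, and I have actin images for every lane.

Most people would start by boxing the 31 kDa band and dividing by actin. Is there any reason for me to do more?

There would be if these cells had been infected with mycobacteria. Infected THP-1 cells can give two gasdermin D bands at 30–32 kDa, only one of which matches the pore-forming fragment, and a second antibody can recognize both. I would then need an LPS plus nigericin lysate on the same gel to tell me which band to measure.

These cells, however, are uninfected, and LPS plus nigericin is their only stimulus. My vehicle lane is already the very material I would use to locate the canonical fragment. The gel is well resolved, and there is no neighboring band to inflate the signal.

I will therefore use ordinary densitometry. I will check for saturation, subtract local background, divide each band by its actin, and express the inhibitor value relative to vehicle within each repeat. Those three ratios will tell the group how much this batch changes cleavage.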